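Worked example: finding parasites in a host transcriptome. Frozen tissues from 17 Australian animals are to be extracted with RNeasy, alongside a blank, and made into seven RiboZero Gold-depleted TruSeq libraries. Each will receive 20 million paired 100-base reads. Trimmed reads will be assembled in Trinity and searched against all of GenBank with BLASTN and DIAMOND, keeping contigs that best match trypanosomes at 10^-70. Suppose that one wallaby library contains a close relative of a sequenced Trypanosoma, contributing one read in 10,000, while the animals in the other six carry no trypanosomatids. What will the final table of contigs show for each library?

Picture a trypanosome in a small vessel of your wallaby's tissue. After collection it cools and runs short of nutrients, and some messenger RNA decays, but its abundant rRNA stays sheltered in ribosomes. Freezing halts the decay, and guanidinium inactivates RNases as the tissue thaws in lysis buffer. The RNA then meets depletion probes designed for mammals, which much of this divergent rRNA escapes. At one read in 10,000, it contributes about 2,000 pairs, or 400 kilobases. That can cover the rRNAs tens of times, though it is far too little for most messengers.

Could a host molecule end up wearing its label? Scattered sequencing errors or misjoins cannot create hundreds of bases of trypanosome sequence. Conserved host rRNA may resemble it, but searching all of GenBank gives that molecule a much better vertebrate match. A mislabelled database entry could cause an isolated hit, which you would readily recognise from the other matches.

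A real parasite fragment might also acquire a neighbour's index during sequencing. At roughly 0.1–1% misassignment, only 2–20 pairs would scatter across the other libraries, rarely enough to assemble a qualifying contig.

Your table should therefore show trypanosome contigs in the infected wallaby library and none in the other six, or in the blank if sequenced. Expect roughly a handful to a few dozen, dominated by 18S and pieces of the naturally fragmented large-subunit rRNA, closely matching the sequenced relative, perhaps with a few abundant transcripts such as tubulin.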